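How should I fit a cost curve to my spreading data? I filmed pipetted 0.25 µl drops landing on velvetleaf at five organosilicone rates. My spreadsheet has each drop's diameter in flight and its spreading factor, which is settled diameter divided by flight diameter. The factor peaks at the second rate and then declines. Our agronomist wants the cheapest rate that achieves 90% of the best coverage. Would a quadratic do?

Change the response variable before fitting anything. Pipetted surfactant drops can hold air bubbles, more often at high rates. Air enlarges the flight diameter without adding liquid, so your ratio can decline while coverage is still climbing. A curve through it could recommend too little surfactant.

Measure wetted area at one settled time, ideally from above. Failing that, multiply each factor by that same drop's imaged diameter to recover D, and take A = πD²/4 for roughly circular footprints. Multiplying by a nominal diameter would keep the bias.

Since your liquid volumes match, plot mean area against rate, report the gain at each step, and choose the cheapest rate reaching 90% of the largest area. Any normalising diameter should come from (6V/π)^(1/3), which is 0.782 mm here.

The evidence for bubbles is qualitative and narrow, so inspect your flight frames and see whether bubble-free drops select the same rate. Confirm that rate with a nozzle before it becomes field advice.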